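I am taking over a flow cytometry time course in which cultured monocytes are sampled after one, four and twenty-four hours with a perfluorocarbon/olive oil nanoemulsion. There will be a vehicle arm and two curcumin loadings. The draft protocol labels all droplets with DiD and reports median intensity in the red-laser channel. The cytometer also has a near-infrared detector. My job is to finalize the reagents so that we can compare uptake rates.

Before any cells are run, I must compare each loaded emulsion's brightness with that of a matched drug-free one, using DiR as well as DiD. Curcumin dims DiD when they share droplets, whereas DiR, two carbons longer, is essentially spared. Their distance from curcumin's spectrum cannot predict this, and compensation only corrects spillover. A monocyte full of dim droplets would look like one that had taken up fewer.

I'll prepare all three arms with each dye, using identical oil, cosolvent and processing. I can't add oil just for the higher loading, because oil itself brightens DiD.

Our cytometer won't reliably measure single droplets, so the stocks go on a plate reader. I'll resuspend them and read triplicates at constant gain, from neat through four twofold water dilutions. The settings are 644/665 nm for DiD and 750/780 nm for DiR.

For each loading and dilution, I'll compute R = (loaded − blank)/(drug-free − blank). I anticipate DiD values below 1 even if the curves are perfectly straight, since dilution leaves drug and dye packaged together. Little evidence exists on the size of the loss, so I can't borrow one loading's R for the other.

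I'll choose DiR if both its ratios sit at 1 within the variation among independent batches and our detector sees it well. Otherwise each formulation gets its own calibration.

Fading could distort a time course too, and both dyes are vulnerable. I'll incubate aliquots for 72 hours at 37 °C, read refrigerated partners that same day, and report 100 × (1 − warmed/refrigerated) as percent loss. To catch settling that would skew dosing, I'll compare droplet size and fluorine NMR signal in the top layer before and after resuspension.

Any recipe change sends me back to the paired readings. Because the dyes may behave differently inside monocytes, I'll also confirm important uptake differences by fluorine NMR of cell pellets.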